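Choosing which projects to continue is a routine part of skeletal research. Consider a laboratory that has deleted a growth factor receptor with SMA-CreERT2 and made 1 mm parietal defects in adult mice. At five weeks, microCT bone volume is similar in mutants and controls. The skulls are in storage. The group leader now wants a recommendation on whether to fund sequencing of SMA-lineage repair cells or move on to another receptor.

Dropping the receptor now could mean abandoning a gene these cells need. Roughly 60% of repair bone forms on the dural side, which this driver barely reaches. Halving all the rest lowers new bone by only a fifth, and old bone in the scan dilutes the difference further.

The funding decision should wait for the stored skulls. Confirm where recombination occurs in injured reporters given the deletion tamoxifen schedule, and designate those sites as primary. Prepare decalcified, central sagittal sections stained with hematoxylin and eosin, retaining both surfaces and a fixed flank of at least 0.5 mm. Using the cement line as the boundary, outline outer, leading-edge and dural new bone separately. Average by animal and compare genotypes at each site.

A deficit confined to labeled sites supports the sequencing. Confidence intervals that exclude a worthwhile loss there support moving on, whereas wide intervals call for more animals. Unchanged dural bone should not count against the receptor, because most cells there still carry it.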